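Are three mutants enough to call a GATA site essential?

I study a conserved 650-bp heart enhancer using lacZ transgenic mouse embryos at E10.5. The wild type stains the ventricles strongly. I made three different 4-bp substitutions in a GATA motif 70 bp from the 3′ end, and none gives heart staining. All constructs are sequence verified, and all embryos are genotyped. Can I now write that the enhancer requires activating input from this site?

Blank hearts can arise because you removed a needed activator, or because a damaged local complex disables an otherwise sufficient enhancer. Three substitutions make an accidentally created site unlikely, but all could share that damage.

First remove the site with its neighborhood. Try trimming 120 and 180 bp from that end, since deleting just the motif could be another local disruption. Run the wild type alongside, and score expressing embryos per transgenic embryo, pattern and strength.

If truncation also reduces staining, activating input is supported, although neighboring sites went too. If staining survives, the remainder works without that input. In that case, invert 50–80 bp around the site, with and without a substitution, using two sets of breakpoints. Rescue supports disruption if the unmutated inversion also works. Evidence for such rescue is thin, and its frequency is unknown.

Don't dismiss the activator yet, especially if inversion fails, because truncation may also have removed a repressor. Mutate neighboring sites alone and with your substitution, looking for increased or restored staining. Claims about the native gene require endogenous editing.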